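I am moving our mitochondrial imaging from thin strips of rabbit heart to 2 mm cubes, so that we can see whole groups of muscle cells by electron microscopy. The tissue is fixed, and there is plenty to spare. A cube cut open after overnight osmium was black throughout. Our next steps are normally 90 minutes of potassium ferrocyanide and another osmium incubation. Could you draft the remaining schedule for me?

The black interior is encouraging, but it doesn't tell us how long the next bath should last. Ninety minutes may treat only the outer muscle. Extending it by a diffusion formula overlooks the fact that ferrocyanide can leach osmium, outermost cells first, and can eventually disintegrate tissue at room temperature.

For brain of this thickness, 17–22 hours at room temperature and then more osmium can give good results, although labs differ over what is safe. That guidance may not transfer to heart. If you find a validated cardiac protocol for this size, keep every step of it. Failing that, here is my plan.

1. Place osmicated cubes in buffered 2.5% ferrocyanide at room temperature, withdrawing some at 90 minutes and others at 6, 12, 18 and 24 hours.
2. Give all of them the same second osmication and embedding.
3. Take electron micrographs of peripheral and central cells in each cube.
4. Reject times that leave bleached borders, halos around vessels, a friable surface or indistinct central membranes.

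Use the briefest remaining time that resolves cristae in both regions.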